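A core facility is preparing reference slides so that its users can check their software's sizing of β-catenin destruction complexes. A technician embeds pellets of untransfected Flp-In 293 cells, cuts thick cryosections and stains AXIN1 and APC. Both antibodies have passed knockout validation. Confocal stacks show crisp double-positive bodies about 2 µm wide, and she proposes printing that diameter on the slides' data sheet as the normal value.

**1. Why do validated antibodies and natural expression fail to justify this value?**

The cells derive from HEK293, whose adenoviral E1B-55k concentrates endogenous AXIN1, APC, DVL2 and tankyrase, generally in one 1–4 µm perinuclear aggregate. This derivative probably does likewise. Specific antibodies would detect that aggregate, making complexes seem huge and scarce.

**2. How can she tell what she has sized?**

Neither position nor diameter decides it, and laboratories see such bodies to differing degrees, so she must co-stain her own sections for E1B-55k. She should threshold against a pellet lacking it, segment in 3D and fill holes so that each shell includes its core. AXIN1/APC objects overlapping this mask are reported separately and excluded before she thresholds dimmer foci.

**3. What must she confirm before issuing slides?**

She should test dispersal with two independent E1B-55k siRNAs and a control, immunoblotting at about 72 hours and scoring at least 100 cells per condition. Any claim about normal cells needs an unrelated line with intact WNT signaling and no E1B-55k. Its complexes may prove too small for confocal sizing.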